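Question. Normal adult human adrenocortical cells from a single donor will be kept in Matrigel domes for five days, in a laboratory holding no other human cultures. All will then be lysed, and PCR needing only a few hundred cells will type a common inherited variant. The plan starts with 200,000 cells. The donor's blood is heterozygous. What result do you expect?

Model answer. Cross-contamination is the usual fear, but there is no other human culture to supply it. The notable choice is embedding cells that normally make organoids by aggregating. A gel probably impedes such assembly, and adult adrenocortical cells in Matrigel grow adherently and are mostly lost at passaging. Anyone wanting to expand them should use matrix-free suspension on low-adhesion plates, up to about passage three.

That problem matters only when the answer depends on organoid formation or yield. These cells may well grow adherently, but they carry the same inherited alleles in any arrangement, and the input far exceeds the assay's needs. Use the domes as planned, lyse on day five, and expect a heterozygous result.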